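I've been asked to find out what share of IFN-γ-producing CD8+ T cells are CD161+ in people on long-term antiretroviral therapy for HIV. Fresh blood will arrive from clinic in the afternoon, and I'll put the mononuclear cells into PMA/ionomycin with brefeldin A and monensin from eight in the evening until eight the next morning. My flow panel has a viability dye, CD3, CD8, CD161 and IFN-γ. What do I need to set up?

My main decision is when to add anti-CD161. By habit it would go in the surface mix, but this overnight treatment lowers the fraction that stains there. I couldn't say that a negative IFN-γ producer had been negative the evening before.

Adding the antibody after permeabilization picks up more positives in samples like mine, though there's very little evidence behind that. I'll therefore make four tubes per donor, crossing stimulated and unstimulated cells with CD161 staining before fixation and after permeabilization. I'll check viability and gate with fluorescence-minus-one controls. Those can't reveal nonspecific binding, so I'll also watch a population that normally lacks CD161.

Within each order, I'll compare stimulated with unstimulated frequency. If the surface figure holds, I'll keep the surface stain. If it falls, and the later stain restores signal and shrinks the gap with clean negatives, I'll use that and call it combined surface and intracellular CD161. That wouldn't prove which producers started positive, which would take a sort beforehand. If the negatives rise or the gap is no smaller, I'll measure CD161 before stimulation.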